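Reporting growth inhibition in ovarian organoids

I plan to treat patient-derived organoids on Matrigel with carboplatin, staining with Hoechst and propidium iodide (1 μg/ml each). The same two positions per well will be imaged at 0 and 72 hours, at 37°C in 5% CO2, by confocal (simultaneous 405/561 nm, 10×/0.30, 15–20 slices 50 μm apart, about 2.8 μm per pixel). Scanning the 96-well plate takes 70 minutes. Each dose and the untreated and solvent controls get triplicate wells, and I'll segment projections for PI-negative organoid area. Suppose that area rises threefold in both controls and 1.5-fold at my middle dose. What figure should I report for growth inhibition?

Let's first check that the controls give us a fair baseline. Hoechst-loaded cells can be damaged by 405 nm light, so the opening scan might slow their growth. But 70 minutes across 192 positions is only about 22 seconds per stack, including stage movement, with a low-aperture objective and coarse sampling. We do this once before the endpoint, controls receive the same exposure, and they still triple. To distort the comparison much, that brief exposure would have to change carboplatin sensitivity substantially, which is unlikely.

Timing matters even less. Seventy minutes is under 2% of 72 hours, the plate stays warm and gassed, and scanning in the same order gives every well the same interval.

Now we need to account for the starting material. Dividing 1.5 by 3 tells us that treated area ends 50% below control, but that includes tissue present before dosing. The area gained is 0.5 against 2, a 75% reduction. For roughly exponential growth, we compare rates: ln(1.5)/ln(3) is 0.37, a 63% reduction. This last measure depends least on assay duration, and it is unchanged if volume scales as a fixed power of projected area.

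We should report about 63% inhibition of growth rate, calculated as 1 − ln(1.5)/ln(3) from PI-negative projected area over 72 hours relative to solvent control. We should give the formula and both fold changes, since the same data yield 75% under the area-gain convention. This is net inhibition, and the PI-positive signal will help show how much comes from killing.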